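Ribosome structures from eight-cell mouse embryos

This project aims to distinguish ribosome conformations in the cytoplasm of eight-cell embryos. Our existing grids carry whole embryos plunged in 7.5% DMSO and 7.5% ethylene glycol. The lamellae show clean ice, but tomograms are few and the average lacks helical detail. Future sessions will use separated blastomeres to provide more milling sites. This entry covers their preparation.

1. Remove zonae in acidic Tyrode's (about 10 seconds) and wash five times in KSOM to clear the acid.
2. Loosen contacts in PBS with 0.5% trypsin and 1 mM EDTA (37°C, up to 2 minutes).
3. Wash five times in PBS with 4% BSA and 0.5 mM EDTA, then separate cells with a 50 µm pipette.
4. Incubate in KSOM with 1.75% of each cryoprotectant, then **2.33% of each**, for 3 minutes apiece. Stopping at 1.75% leaves vitrification incomplete. Our whole-embryo dose is roughly triple what these smaller cells need, and the excess weakens contrast and alignment although the ice looks perfect.
5. Space cells widely on glow-discharged gold grids, because clusters vitrify poorly.
6. Blot for about 6 seconds (25°C, 95% humidity) and plunge into ethane, aiming for ten minutes from starting dissociation.
7. On another freezer, test higher and lower doses and keep the lowest reliably vitreous one. The resolution gained from dose alone is unknown, so compare data at matched thickness, defocus and particle count.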